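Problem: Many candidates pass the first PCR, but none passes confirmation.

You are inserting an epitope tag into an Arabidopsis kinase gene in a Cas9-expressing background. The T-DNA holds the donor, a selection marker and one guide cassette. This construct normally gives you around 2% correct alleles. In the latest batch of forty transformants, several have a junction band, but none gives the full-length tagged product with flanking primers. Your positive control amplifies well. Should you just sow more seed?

Yes. Plentiful junction bands with few complete alleles can point to a design problem when extra cassettes have been added to an already efficient guide. Precise yield can then drop severalfold while junction rates hold steady. That effect rests on limited evidence and varies between labs, so anyone suspecting it should test a one-cassette version in parallel. Your T-DNA already has just one cassette, which rules out this cause.

The ordinary explanation is a small batch. Junction PCR picks up insertions that are correct at only one end, so many candidates normally fail confirmation. At a precise rate of 2%, the chance of finding nothing in forty plants is 0.98^40, or about 45%.

Keep the construct and select about 3/0.02 = 150 more transformants, which gives a 95% chance of at least one correct plant. Continue to confirm candidates with primers outside both arms, including the positive control on each plate. Do not add a backup guide on account of this batch.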